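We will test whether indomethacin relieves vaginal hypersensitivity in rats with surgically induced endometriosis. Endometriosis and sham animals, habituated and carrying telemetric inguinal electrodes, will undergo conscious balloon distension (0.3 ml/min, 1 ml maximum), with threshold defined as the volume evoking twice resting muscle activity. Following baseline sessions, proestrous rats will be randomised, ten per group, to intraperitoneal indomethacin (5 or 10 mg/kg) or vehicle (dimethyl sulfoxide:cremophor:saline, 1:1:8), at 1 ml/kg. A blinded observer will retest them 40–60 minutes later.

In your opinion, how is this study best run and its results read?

Vaginal distension evokes a reflex contraction of the abdominal and inguinal muscles, and telemetry records it without anaesthesia or tethering. A hypersensitive rat reaches twice resting activity at a smaller volume, so relief appears as a higher threshold. Indomethacin inhibits cyclooxygenase and lowers the prostaglandins that sensitise afferents, and 40–60 minutes after intraperitoneal injection is a suitable time to see that effect.

One might wonder whether dimethyl sulfoxide and cremophor could themselves alter sensitivity or irritate the peritoneum. However, each amounts to only 0.1 ml/kg, and the controls receive the same mixture at the same time, so the vehicle is unlikely to create a difference between groups. The design is sound as proposed.

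Randomise within each surgical condition, with ten rats in each of the six groups. Confirm proestrus by smear for baseline as well as treatment sessions, and keep balloon position and inflation consistent. Measure resting activity immediately before each ramp, which lasts a little over three minutes at most. Record rats that never reach threshold as exceeding 1 ml, and use an analysis for censored values if this is common. Confirm the cysts at necropsy.

First check that endometriosis rats have lower baseline thresholds than shams. Then compare post-treatment thresholds with vehicle, adjusting for baseline and treating the animal as the unit. Report differences in millilitres with confidence intervals, and test the interaction between surgery and treatment.

A rise towards sham values in treated endometriosis rats, beyond any change with vehicle, would show that indomethacin acutely relieves the hypersensitivity, consistent with a prostaglandin contribution. A larger rise at 10 mg/kg would strengthen this, although both doses may be near maximal. An equal rise in shams would indicate general antinociception, while a significantly larger rise in endometriosis rats would indicate a preferential effect on the sensitised state. No change, with narrow intervals, would argue against acute relief at these doses.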